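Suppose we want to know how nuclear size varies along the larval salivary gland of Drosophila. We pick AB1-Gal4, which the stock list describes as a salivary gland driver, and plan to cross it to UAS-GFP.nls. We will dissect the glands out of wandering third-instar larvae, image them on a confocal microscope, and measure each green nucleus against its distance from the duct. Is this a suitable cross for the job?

Yes, it is. To see why, recall when this driver does cause trouble. Cross AB1-Gal4 to the cell-death transgene UAS-hid and you get no surviving larvae, most likely because it is also active in some tissue the animal cannot spare. So if we wanted living larvae without glands, the stock description would not be enough. We would turn to the third-chromosome, GawB-derived hsp70-Gal4, give no heat shock, and check its pattern with a reporter alone before testing gland loss and survival with hid.

But look at what we are expressing today. Nuclear GFP is harmless, so a few green cells elsewhere would cost the larva nothing. And look at what goes under the objective: a dissected gland, which we recognise by its anatomy. Expression in another organ cannot enter our measurements. All we ask of the driver is that it light up gland nuclei, and it does.

We therefore have no reason to change drivers or run a survival test. Set up AB1-Gal4 with UAS-GFP.nls, dissect the wandering larvae, and measure the nuclei as planned.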